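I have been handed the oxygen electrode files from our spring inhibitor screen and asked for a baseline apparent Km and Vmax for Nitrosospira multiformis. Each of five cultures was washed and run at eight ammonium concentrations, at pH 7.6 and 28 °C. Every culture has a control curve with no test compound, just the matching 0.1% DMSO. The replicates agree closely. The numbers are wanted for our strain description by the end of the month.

The usual approach would be to fit v = Vmax × S/(Km + S) to the controls and average, but that assumes the solvent does nothing. At 0.1%, DMSO can lower both parameters by roughly 10% to a third while growth stays normal, and my species appears more sensitive than Nitrosomonas europaea. Close replicates could all share that bias. Results differ between labs, so I need to check our strain.

I will split four independent washed cultures between plain medium and 0.1% DMSO, then run curves to saturation side by side at the same pH and temperature. After fitting each curve, I will take each culture's DMSO-to-plain ratio for Km and for Vmax. Looking only at Vmax/Km would let the two drops cancel.

On the log ratios, I will calculate mean ± 3.18 × SD/√4 and exponentiate. The old controls are reusable only if both 95% intervals fall inside my tolerance of 0.90 to 1.10.

The strain description gets the solvent-free means and intervals, with Km stated as total ammonium. Meanwhile, I will label the spring values "in DMSO, probably low."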